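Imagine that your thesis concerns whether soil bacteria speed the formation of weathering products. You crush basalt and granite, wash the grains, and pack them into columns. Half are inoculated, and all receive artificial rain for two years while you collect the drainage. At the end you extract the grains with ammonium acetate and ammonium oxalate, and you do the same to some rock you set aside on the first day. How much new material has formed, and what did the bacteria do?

You will be tempted to take after minus before. But think about what a crusher does. It leaves broken surfaces and fine dust that washing cannot fully remove, and these probably dissolve in your reagents. Two years of rain wears that reactivity down. We infer this mechanism, and an early spike in your drainage would be consistent with it.

So write this down: after minus before equals material formed minus extractability lost. You have one equation and two unknowns. Particularly for basalt, the answer can fall below zero while products are accumulating.

Could you skip the subtraction? Then you would count primary rock as product, so the final yield is only a ceiling on the secondary material those reagents recover.

Instead, present both measurements and name them for what they are, acetate-extractable and oxalate-extractable amounts. Then, within each rock type, subtract the mean of the uninoculated columns from that of the inoculated ones. They stood in the same rain, so you obtain a relative bacterial effect. To claim new phases, you need independent evidence, such as coatings on the grains.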